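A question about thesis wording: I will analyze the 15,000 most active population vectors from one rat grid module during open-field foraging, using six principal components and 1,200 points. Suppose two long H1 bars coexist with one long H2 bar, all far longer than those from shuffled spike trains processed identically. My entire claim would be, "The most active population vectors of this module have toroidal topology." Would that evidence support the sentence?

Yes. Two persistent loops coexisting with a persistent cavity, well beyond shuffles, are the expected signature of a torus.

A second selection rule matters when you declare a torus absent or rank recordings against a model. Switching to random time points weakens the recorded torus while improving that of non-oscillating Poisson cells. Your sentence makes neither kind of claim and explicitly concerns the vectors you analyzed, so one rule is enough.

State the selection and processing, show the barcode beside the shuffle threshold, and keep the sentence as written.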